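Seeing methyl signals vanish from an NMR spectrum, a chemist may conclude that hot thiolate has converted a 2,2′-bis(methylthio)biaryl into its dithiol. Yet the molecule can instead lose a sulfur atom and close a ring, giving a product with the same symmetry.

Extra PCR bands invite a comparable mistake. They suggest new splice variants, but can be looped hybrids of long and short strands already known. By unrelated mechanisms, both procedures produce something new that is readily given the wrong identity.

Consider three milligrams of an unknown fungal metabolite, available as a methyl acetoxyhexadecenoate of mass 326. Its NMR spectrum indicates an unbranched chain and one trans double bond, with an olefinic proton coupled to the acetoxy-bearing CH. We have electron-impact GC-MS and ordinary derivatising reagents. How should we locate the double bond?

Any derivative must be made beside a second reactive group, whose participation could change the structure being determined. The customary reagent, dimethyl disulfide with iodine, removes a piece here, as the thiolate does, and multiplies species, as PCR does. One metabolite could be reported as two.

At room temperature, allylic acetates yield mainly two isomeric mono(methylthio) alkenes, with tris(methylthio) products still minor after four days. Free allylic alcohols favour normal addition, but subsequent acid hydrolysis again leaves mostly thioethers.

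Therefore, split the sample. Derivatise one portion for four days and find the thioethers at mass 314. For R–CH(OAc)–CH=CH–R′, ions at 86 + R and 86 + R′ define the three-carbon unit. Hydrogenate the other portion over Adams' catalyst before any hydrolysis, and locate the oxygen by alpha cleavage. It marks one end of the unit, and the original double bond joins the other two carbons.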